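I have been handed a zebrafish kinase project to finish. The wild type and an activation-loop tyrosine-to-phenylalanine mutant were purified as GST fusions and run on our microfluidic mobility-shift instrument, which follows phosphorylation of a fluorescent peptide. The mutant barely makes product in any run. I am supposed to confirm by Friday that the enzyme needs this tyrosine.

I could book more runs, but every one would measure the same fusion. A mutant can be almost silent on GST and work on MBP while wild type works on both, so my healthy control settles little.

What I need is cloning time. I will make wild type, mutant and a kinase-dead control with both tags in parallel, then cleave and remove the tag from part of each. I will measure peptide conversion at equal kinase molarity in the linear range, with an autophosphorylation assay alongside, since the chip only follows peptide.

For each format I want (mutant rate − dead rate) / (wild-type rate − dead rate). If that stays near zero everywhere, I can write "required in vitro". If activity always survives, phenylalanine is tolerated. If formats differ by more than independent preparations do, I will report construct dependence and check aggregation, stability and loop phosphorylation.

There is little evidence on how often tags change the answer, so I must check this kinase directly. Friday's note will say "nearly inactive as a GST fusion, provisional".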